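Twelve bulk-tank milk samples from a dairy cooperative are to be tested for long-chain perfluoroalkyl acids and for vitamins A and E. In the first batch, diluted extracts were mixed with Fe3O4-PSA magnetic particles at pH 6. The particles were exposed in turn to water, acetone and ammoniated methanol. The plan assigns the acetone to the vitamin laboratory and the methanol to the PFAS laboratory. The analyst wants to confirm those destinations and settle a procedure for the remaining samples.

Start with a mass balance. Let M be the amount of PFAS bound, and let w, a and b be the proportions of the remaining bound material that water, acetone and basic methanol each release. The fractions then contain:

- Water receives Mw.
- Acetone receives M(1 − w)a.
- Basic methanol receives M(1 − w)(1 − a)b.

The plan assumes that a is near zero, as it would be for an organic wash on a weak anion-exchange cartridge. On Fe3O4-PSA, retention seems to combine electrostatic and hydrophobic attraction, and acetone without base releases most long-chain PFAS. With a close to one, the last expression is small however large b is.

**The acetone must therefore go to the PFAS laboratory**, packed without fluoropolymers. The vitamins probably share that fraction, so they need a separate portion of milk or eluate. If neither is available, one analysis must take priority.

It also follows that fat must be removed before binding.

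1. Combine 2 g of milk with labelled standards, 2 mL of water, 2 mL of acetonitrile containing 0.1% formic acid, and 1 g of sodium chloride, and extract.
2. Centrifuge, then filter the supernatant after an hour at −20 °C.
3. Dilute a 1 mL aliquot twentyfold in water and bring it to pH 6 to keep the surface positive.
4. Bind to 20 mg of particles by vortexing for ten minutes, then apply a magnet.
5. Release with 2 mL of acetone and 30 seconds of sonication.
6. Withdraw the liquid, nearly dry it under nitrogen, and reconstitute in 200 µL of methanol in polypropylene.

The large value of a rests on one laboratory's material, while w and b are unreported. Measure every fraction from blanks and spiked controls, adding labels after elution because earlier addition cancels out losses. Compute 100 × (found − unspiked) / added, scaled for the aliquot. Routine corrected recoveries should be 70–120%, with relative standard deviations below 20%.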